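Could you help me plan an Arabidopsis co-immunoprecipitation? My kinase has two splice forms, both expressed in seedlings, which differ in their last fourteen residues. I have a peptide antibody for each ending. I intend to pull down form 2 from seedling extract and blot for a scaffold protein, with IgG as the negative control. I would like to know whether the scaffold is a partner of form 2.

Blot the form 2 eluate specifically for form 1. Some antibodies against short isoform tails recover the other isoform too, and yours could be one, which a scaffold blot alone would miss. Run both antibodies and matched IgG on equal portions of extract, probing input and eluates for form 1 and the scaffold. Form 1 above IgG background means mixed capture. Your best opening move then is probably to repeat in plants lacking only form 1, checking that form 2 and the scaffold persist. Meanwhile, leave a scaffold shared by both pulldowns unassigned.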